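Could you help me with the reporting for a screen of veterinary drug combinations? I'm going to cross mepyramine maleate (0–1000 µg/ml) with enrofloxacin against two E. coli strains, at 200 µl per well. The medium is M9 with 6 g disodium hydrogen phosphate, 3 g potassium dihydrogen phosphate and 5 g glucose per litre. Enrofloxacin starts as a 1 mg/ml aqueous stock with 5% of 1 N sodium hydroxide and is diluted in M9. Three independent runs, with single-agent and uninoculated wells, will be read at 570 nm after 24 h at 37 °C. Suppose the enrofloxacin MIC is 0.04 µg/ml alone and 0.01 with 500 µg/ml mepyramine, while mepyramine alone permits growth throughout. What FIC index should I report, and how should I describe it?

Let's start with what a checkerboard assumes. It was designed for two antibacterials, each with a measurable MIC and each dilute enough to leave the medium unchanged. Here we have an antihistamine salt at high concentration and an alkaline stock, so we should check pH, which affects fluoroquinolone activity.

Our phosphate comes to about 42 mM dibasic plus 22 mM monobasic, giving a buffer capacity of roughly 30 mM per pH unit. Mepyramine maleate at 500 µg/ml is about 1.25 mM. Even if each molecule releases a proton, we move the pH by only about 0.04, or twice that at the top concentration. The enrofloxacin stock contains 50 mM hydroxide, but reaching 0.04 µg/ml dilutes it 25,000-fold, leaving 2 µM. We would need a shift of many tenths of a unit to explain a fourfold MIC change, so neither addition is a credible cause.

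Next we need two MICs, and mepyramine gives us only a limit, above 1000 µg/ml. Enrofloxacin contributes 0.01/0.04, or 0.25. Mepyramine contributes 500 divided by something greater than 1000, so less than 0.5. Strictly, then, our index lies between 0.25 and 0.75. The usual convention assigns an off-scale MIC the next doubling, 2000 µg/ml, which gives 0.25 + 0.25 = 0.50. Any higher MIC on that doubling scale lowers the index.

We should therefore report an FIC index of ≤0.5 on the twofold scale, stating that mepyramine's MIC was >1000 µg/ml and was taken as 2000 for the calculation. That meets the conventional synergy threshold, although only at its boundary, and the bound without that assumption is <0.75. For each strain showing this result, we can write that mepyramine at 500 µg/ml, which did not itself prevent growth, potentiated enrofloxacin in vitro, lowering its MIC fourfold from 0.04 to 0.01 µg/ml.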